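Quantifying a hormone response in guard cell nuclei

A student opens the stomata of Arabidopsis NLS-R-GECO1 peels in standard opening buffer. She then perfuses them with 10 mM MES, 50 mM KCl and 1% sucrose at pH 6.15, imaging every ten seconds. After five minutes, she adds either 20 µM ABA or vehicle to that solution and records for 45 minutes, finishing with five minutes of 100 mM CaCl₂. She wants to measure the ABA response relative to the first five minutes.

A pretreatment period is a fair reference when cells are resting during it. For guard cell nuclei, this can fail if imaging takes place in full opening buffer, whose 20 µM CaCl₂ is enough to provoke repeated Ca²⁺ fluctuations. This student's perfusion solution contains only MES, KCl and sucrose, and the hormone arrived in that same solution. That source of background is absent, so ordinary baseline normalization is appropriate.

First, outline each nucleus and extract its mean fluorescence, F, in every frame. Inspect the images for movement and focus drift, as in any time series.

Second, examine the final high-calcium treatment. A nucleus that brightens here has a functioning sensor, and earlier silence can be counted as a lack of response. Set aside nuclei that remain silent even at this stage.

Third, average the 30 pretreatment frames to obtain F₀ for each nucleus, and convert its trace to y = (F − F₀)/F₀. This puts nuclei with different amounts of sensor on a common scale.

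Fourth, count peaks during the 45 treatment minutes. Accept a rise and fall of at least 0.5 in y, after confirming that frame-to-frame noise lies well below that value. Leave the closing calcium treatment out of the count.

Fifth, calculate the area under the curve for the same interval by adding (y₁ + y₂)(t₂ − t₁)/2 over all neighboring frames. ABA peaks vary in height and width, so area captures activity that a count alone misses.

Finally, compare counts and areas between ABA and vehicle recordings, keeping track of which nuclei came from the same plant. The vehicle traces account for the solvent, the solution change and the time under illumination.

She can attribute activity above the vehicle level to ABA. Her existing recordings answer the question, with no need for a different buffer or an extra background correction.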